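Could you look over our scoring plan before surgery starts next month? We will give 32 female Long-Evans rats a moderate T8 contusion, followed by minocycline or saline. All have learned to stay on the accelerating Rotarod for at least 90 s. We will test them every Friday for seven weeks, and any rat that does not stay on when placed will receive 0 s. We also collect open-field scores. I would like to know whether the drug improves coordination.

Record whether each rat tries, separately from its time. Perhaps a third to a half may refuse despite training, though evidence is thin, so count your own. Scoring them zero adds noise and dilutes any drug effect.

Fix the rules now. A blinded operator marks an attempt when the rat grasps with its forepaws and works to stay on. Trying and failing immediately scores 0 s. Non-attempts get rest, a health check and two retries, then a blank latency. Average attempted trials, report refusals by group and week, and repeat the analysis with refusals as zeros.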